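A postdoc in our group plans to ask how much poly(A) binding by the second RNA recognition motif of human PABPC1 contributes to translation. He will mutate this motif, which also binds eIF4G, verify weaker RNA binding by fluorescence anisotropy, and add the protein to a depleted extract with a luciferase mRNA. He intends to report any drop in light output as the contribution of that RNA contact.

The plan needs a direct eIF4G binding test. Mutations designed against RNA binding can take a protein partner with them, and here either loss could lower translation. Anisotropy checks only one. He should pull down equal, subsaturating amounts of mutant and wild type with eIF4G in triplicate, without RNA and beside a known nonbinder, then do likewise for the motif's other partners. Binding at another domain is no substitute. If those interactions survive, he can proceed with the RNA interpretation. Otherwise, without independent evidence, he should credit the effect to the mutated region.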